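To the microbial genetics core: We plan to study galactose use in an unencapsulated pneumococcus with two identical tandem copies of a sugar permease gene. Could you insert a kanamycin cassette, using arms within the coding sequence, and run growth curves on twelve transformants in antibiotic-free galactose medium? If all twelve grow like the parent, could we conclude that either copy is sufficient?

Reply: Drug stress won't confuse the curves, since your medium contains no antibiotic. Our concern is that the construct has two possible destinations, and selection doesn't distinguish them. Whenever different events pass the same screen, a large collection may contain just one kind. Your twelve could all lack the same minor contributor while the copy supporting growth stays intact, and you would report redundancy without having tested it.

Identical tandem copies can yield knockouts at very unequal rates, and the important one may never turn up. The evidence comes from a single locus, with no established cause, so yours needs checking.

We suggest taking the twelve from independent transformations and mapping each. We would pair a primer beyond the insertion site with one outside the duplication for the first copy, or across the junction for the second, and confirm that the duplication survives. If both mutants appear, we'll compare their growth. Otherwise, you could call only the disrupted copy dispensable in this assay. We would then assess the other with promoter reporters and try a homology arm specific to its position, a reasonable but untested route to the missing knockout.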